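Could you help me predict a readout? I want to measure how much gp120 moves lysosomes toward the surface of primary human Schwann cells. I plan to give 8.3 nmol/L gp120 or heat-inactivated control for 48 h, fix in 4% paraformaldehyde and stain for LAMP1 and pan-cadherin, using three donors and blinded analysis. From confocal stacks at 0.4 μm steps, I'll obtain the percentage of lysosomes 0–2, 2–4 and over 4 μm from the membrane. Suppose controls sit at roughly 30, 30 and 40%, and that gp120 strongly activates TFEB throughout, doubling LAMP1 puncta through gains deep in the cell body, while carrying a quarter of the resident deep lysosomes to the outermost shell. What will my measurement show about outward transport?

Each shell's percentage depends on the total number of lysosomes, and a fixed LAMP1 image cannot distinguish old organelles from new ones. Adding lysosomes deep in the cell therefore lowers the outer shares even if nothing moves inward. With a doubling, that effect is large enough to reverse your result.

Take 100 control lysosomes, distributed 30, 30 and 40 from the surface inward. Moving a quarter of the deep ones outward gives 40, 30 and 30. Adding 100 deep puncta then gives 40, 30 and 130, which you would report as 20, 15 and 65%.

Your measurement will thus suggest a retreat from the surface. The outermost share falls from 30 to 20%, although the number there has risen by a third.

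Report absolute puncta per cell in each shell, alongside totals and cell size, which your stacks can already provide. To attribute the peripheral gain to transport, label existing lysosomes with a fluorescent dextran pulse and chase before adding gp120, then follow that pool, ideally with live tracking.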